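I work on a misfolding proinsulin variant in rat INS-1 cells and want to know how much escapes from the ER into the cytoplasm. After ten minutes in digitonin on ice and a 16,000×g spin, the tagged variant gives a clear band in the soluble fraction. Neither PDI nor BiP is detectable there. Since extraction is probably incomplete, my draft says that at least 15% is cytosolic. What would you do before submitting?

Change "at least" to "at most," referring to the free protein extracted. Proinsulin rides in transport vesicles that remain suspended at 16,000×g, and ER residents such as PDI and BiP can miss them entirely.

Centrifuge that fraction again at 100,000×g for 30 minutes at 4°C, and confirm that ERGIC-53 has left the liquid. Expose both supernatants to trypsin with and without Triton X-100. Free proinsulin should be digested either way, but packaged proinsulin requires detergent. Then report final supernatant / (final supernatant + both pellets), adjusted for cell equivalents.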